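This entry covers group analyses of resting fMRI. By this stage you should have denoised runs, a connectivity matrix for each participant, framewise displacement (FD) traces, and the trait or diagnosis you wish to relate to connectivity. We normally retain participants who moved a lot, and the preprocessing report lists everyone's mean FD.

High movers remain in the sample, each described by one average that cannot distinguish jitter, slow fluctuations and jerks.

1. Calculate each run's FD mean, median, standard deviation, skewness, log maximum, gamma shape and log gamma scale, to separate size from spikiness.
2. From a maximal overlap wavelet transform, obtain the variance share at 0.01–0.08 Hz and log(variance above 0.08 Hz / variance at 0.005–0.01 Hz). Add wfbmesti's three Hurst estimates in MATLAB. These capture timing, which distributions ignore.
3. Average over runs, because timing features are noisy in single scans.
4. Standardize across participants and extract principal components to reduce redundancy. Confirm that split halves give similar loadings.
5. Test the trait against features and components, because similar means can hide other differences.
6. Regress about five components from connectivity. Add more while the features still predict residuals under permutation-tested partial least squares. This check matters most, because evidence for five is preliminary.
7. Report the trait effect covarying mean FD alone and covarying the components, since fuller adjustment may also remove genuine variance.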